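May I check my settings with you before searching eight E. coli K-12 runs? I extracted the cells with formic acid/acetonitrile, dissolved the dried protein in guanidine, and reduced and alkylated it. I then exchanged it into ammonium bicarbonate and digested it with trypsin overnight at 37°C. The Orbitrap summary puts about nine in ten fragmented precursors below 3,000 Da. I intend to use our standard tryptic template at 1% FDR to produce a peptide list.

Treating these as rapid digests just because of the extraction would enlarge your search for little benefit. Your standard template, with two missed cleavages, is the right choice.

A higher limit matters when trypsin has had only a brief, hot incubation in guanidine. Long peptides with several uncut sites can then dominate, and a narrow search leaves them invisible. That situation calls for starting at five missed cleavages, allowing about 6,000 Da and comparing limits to find where identifications level off.

Your trypsin had all night at 37°C in a suitable buffer, and the precursor masses agree with thorough digestion. Because your summary covers all fragmented precursors, including those that will never be identified, it is independent of any search restriction. It shows no large population of heavy peptides waiting to be recovered.

Go ahead with trypsin specificity, your normal mass and length ranges, and the fixed cysteine modification for your alkylating reagent. Search all eight files identically against the K-12 proteome with contaminants and decoys, filter at 1% FDR, and report the list.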